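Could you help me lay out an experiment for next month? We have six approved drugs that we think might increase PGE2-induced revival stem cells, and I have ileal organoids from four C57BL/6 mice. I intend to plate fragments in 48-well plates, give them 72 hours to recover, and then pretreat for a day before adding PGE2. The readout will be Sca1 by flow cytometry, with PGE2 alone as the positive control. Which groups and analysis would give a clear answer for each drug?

The most useful change is to drop the recovery period and start the drugs one day after plating. Those 72 hours are roughly when the organoids have spontaneous YAP activity, which drives the revival state. A drug that works by prolonging it could score on Day 1 and look useless on Day 3. You would get no warning, because PGE2 alone induces Sca1 on either schedule.

Here is the plan I would follow.

1. Before the main run, fix untreated wells daily through Day 4 and stain for nuclear YAP. Confirm that your first dose will precede the decline.
2. On Day 0, plate wells for vehicle, drug alone, PGE2 alone and the combination from each mouse. Plating and harvesting them together controls for the passaging response you hoped to wait out.
3. On Day 1, start drugs and vehicle. Treat 500 µM melatonin as a seventh drug, since it provides your positive control for enhancement.
4. On Day 2, replace the treatments, adding 500 nM PGE2 to the appropriate wells. Use less if that leaves no room for a further increase.
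5. On Day 3, dissociate and record the percentage of live cells that are Sca1+. These 24-hour intervals are starting points.
6. Calculate (combination − PGE2 alone) − (drug alone − vehicle) separately for each mouse. Call a hit when this is consistently above zero.
7. Verify hits by Clu expression, and assay cell death directly. Organoids that stop budding may only be resting.
8. For hits and any negative you particularly care about, compare Day 1 with Day 3 addition. Keep exposure lengths identical, and measure active YAP and its target genes. An effect seen only early suggests that the drug sustains existing activity.

Support for this schedule comes from a single compound at a high concentration. Drugs that activate YAP directly or use another pathway may work at either age, which the last step will help you see.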